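Separate two cell populations with a fine-pored insert, see no lipid pass between them, and you might declare that transfer needs contact. Yet unfiltered medium from the donors can deliver the lipid. Possibly the insert holds back large carriers. Whenever something must cross an obstacle to be detected, a blank may be telling you about the obstacle.

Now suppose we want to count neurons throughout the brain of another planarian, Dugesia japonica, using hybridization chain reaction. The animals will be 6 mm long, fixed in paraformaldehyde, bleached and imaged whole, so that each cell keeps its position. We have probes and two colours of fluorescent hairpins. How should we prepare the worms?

Our probes and hairpins are the cargo, the neurons are the recipients, and overlying tissue stands where the insert stood. We should suspect that central neurons will be undercounted. The resemblance is one of pattern, though, and we can't remove our obstacle without losing the anatomy. We have to treat it.

In small Schmidtea mediterranea, DEEP-Clear S1 markedly improves both deep labeling and cell brightness, possibly by loosening tissue. Proteinase K mainly helps penetration and adds nothing to S1. So start with S1 after bleaching, for 30 minutes at 37°C. Wash out probes at room temperature, which roughly triples signal in Schmidtea, and mount in glycerol, since Scale S4 wipes it out. Because our species and size differ, run digested and untreated animals alongside. If the benefit carries over, S1 should give the brightest cells in single deep planes.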